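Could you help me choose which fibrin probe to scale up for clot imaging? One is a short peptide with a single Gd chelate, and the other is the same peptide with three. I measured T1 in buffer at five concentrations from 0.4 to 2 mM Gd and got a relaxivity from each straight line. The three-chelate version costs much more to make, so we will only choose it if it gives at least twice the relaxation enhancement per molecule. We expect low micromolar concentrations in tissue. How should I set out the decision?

Your samples were roughly a hundred or more times as concentrated as the probes will be in tissue. Peptide conjugates can self-associate and tumble more slowly at those levels. If that doubled your monomer's relaxivity, it would halve the trimer's apparent advantage and could reverse your decision. Evidence for an effect that large is limited, so test both compounds.

Prepare about eight concentrations from 0.02 to 2.5 mM Gd using assayed stocks. For each, calculate r1 = [1/T1(sample) − 1/T1(buffer)]/c, with T1 in seconds and c in mM Gd. Replicate the blanks and weakest samples, where small rate errors matter most.

Plot r1 against log concentration with error bars. Keep a fitted slope only if that plot is flat. Otherwise, take the dilute plateau or, failing that, the lowest reliable value as a probable upper bound.

Then compare 3 × r1(trimer)/r1(monomer), with its uncertainty, against your threshold of two. Before committing, also check affinity and fibrin-bound relaxivity, because buffer values alone cannot predict clot contrast.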